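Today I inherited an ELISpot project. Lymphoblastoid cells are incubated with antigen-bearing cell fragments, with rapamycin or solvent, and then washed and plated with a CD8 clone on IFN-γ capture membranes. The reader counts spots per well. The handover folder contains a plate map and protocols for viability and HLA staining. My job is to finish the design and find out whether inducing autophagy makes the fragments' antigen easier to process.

A spot requires a T cell to secrete enough IFN-γ, so counting spots still measures the whole coculture. Rapamycin-treated B-cell lines can stimulate less secretion despite increased autophagy and thorough washing, even when given peptide that skips processing. Normal viability, uptake and HLA staining would not rule that out. I will plan for fewer spots, although the evidence is thin and I need a pilot in this format.

The essential change to the plate map is a minimal-peptide partner for every drug and solvent condition. I will adjust both antigens to similar, countable responses below saturation, because abundant peptide could keep suppressed cells above the detection threshold.

For each day's experiment, I will take background-subtracted counts and calculate R = rapamycin/solvent, followed by D = ln(R fragments) − ln(R peptide). I will test D itself across days. If both arms shrink together, I will suspect general suppression. If they diverge, I must examine labelled-fragment uptake before invoking processing, remembering that D assumes equal proportional suppression.

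To look for carryover, I will also transfer supernatant from washed, treated cells onto T cells with untreated, peptide-loaded presenters.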